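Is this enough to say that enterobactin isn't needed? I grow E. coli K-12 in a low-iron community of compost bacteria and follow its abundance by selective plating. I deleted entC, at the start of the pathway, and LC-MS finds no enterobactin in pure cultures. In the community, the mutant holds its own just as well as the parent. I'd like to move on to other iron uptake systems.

Not yet. Your mutant can still assemble enterobactin from 2,3-dihydroxybenzoate, which neighbors may release and your pure cultures lacked. Delete the downstream gene entF in frame in the same parent, and compare all three strains in the community. Also feed each a noninhibitory dose of dihydroxybenzoate, with solvent and compound-only controls, measuring enterobactin and low-iron growth. If only the entF mutant struggles in the community, and feeding rescues entC but not entF, borrowed precursor is the likely explanation. Confirm by complementation. So far, you have shown only that entC is dispensable.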